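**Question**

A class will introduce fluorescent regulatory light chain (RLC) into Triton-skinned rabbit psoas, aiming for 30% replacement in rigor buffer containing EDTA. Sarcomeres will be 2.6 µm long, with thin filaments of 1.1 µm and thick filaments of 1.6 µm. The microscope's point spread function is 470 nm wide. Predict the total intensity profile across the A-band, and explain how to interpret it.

**Model answer**

Evenly spaced sites need not be equally approachable. When a treatment stops short of completion, targets embedded in other material tend to be the ones left over. Thus acid that dissolves cultured bacteria's curli fibers can leave those in intestinal samples intact, possibly because tissue debris covers them.

Here the embedding material is the overlap lattice, which begins 1.3 − 1.1 = 0.2 µm from the M-line. Much of the proximal P-zone escapes it, whereas the more distant C- and D-zones lie inside. Taking brightness at face value could understate their myosin content.

The prediction is a bright center fading toward the tips, with blur liable to hide the central bare zone. Strain on attached heads might have favored the opposite pattern, but preferential labeling outside overlap is what has been seen, probably because access dominates.

Since other labs' findings vary, the class should test this. Blur alone dims the tips, so they must compare a blurred uniform model against one allowing each zone its own density. Exchange at a longer length should widen the bright region, though that is untested. Conformation should be read from polarization-derived orientation, normalized to intensity.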